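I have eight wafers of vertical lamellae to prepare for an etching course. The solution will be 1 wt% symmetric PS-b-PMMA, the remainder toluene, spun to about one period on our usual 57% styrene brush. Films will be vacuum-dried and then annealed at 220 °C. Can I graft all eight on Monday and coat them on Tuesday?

Grafting everything at once commits me to a neutrality value for pure copolymer, so I should ask what else will touch the surface. Small species that stay in a film can change the favored orientation. Very short homopolymers do, probably by collecting at the substrate, and in quantity they let lamellae stand on a 70% brush normally used for cylinders.

They have to be present while the domains order, though. My only small component is toluene, which leaves on drying. I'll be annealing neat lamellar copolymer, exactly the case for 55–60% styrene. I'll graft and rinse all eight on Monday, then coat, dry and anneal on Tuesday.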